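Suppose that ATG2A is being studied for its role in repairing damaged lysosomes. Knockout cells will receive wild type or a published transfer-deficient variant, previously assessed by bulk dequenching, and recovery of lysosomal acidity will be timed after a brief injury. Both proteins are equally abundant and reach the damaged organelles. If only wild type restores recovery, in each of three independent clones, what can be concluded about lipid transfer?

A clonal accident is the first worry, but agreement among three independent clones makes it unlikely.

The weaker link is that a variant named for one defect is assumed to have no others. Because activities share structural parts, one alteration often disables several, and the named activity inherits the entire phenotype. A YAP mutant used to break binding to its partner TEAD, for instance, also weakens association with SRF, making TEAD appear necessary for responses that do not need it.

ATG2A both tethers membranes and carries lipid between them. A variant that lands on a lysosome but misses the opposing membrane could produce every result described, including low dequenching. The need for transfer would then be overstated.

Several published transfer-deficient ATG2A mutants reportedly have tethering defects, of unknown size and cellular relevance. Failed rescue therefore shows only that the altered residues are needed beyond targeting. To go further, measure capture of fluorescent liposomes by bead-bound membranes, using purified variant and wild type. Include a no-protein control, and titrate so that saturation cannot conceal a weakness. Then measure transfer with matched lipids, vesicle sizes and partners. Only if tethering is preserved while transfer is lost does the failed repair support a specific requirement for transfer.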